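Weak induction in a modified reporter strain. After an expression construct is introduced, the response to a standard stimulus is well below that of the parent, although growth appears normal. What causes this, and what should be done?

Most often the construct lowers reporter output in general, through competition for expression machinery or reduced reporter copy number, and this can happen without slowing growth. Other causes are a changed medium, such as added antibiotic or inducer, an atypical clone, or a real effect of the expressed protein on the pathway.

Compare the parent, an empty vector control and three independent transformants on the same day, using a full dose range of fresh stimulus at matched cell density. Examine raw basal and induced values, because a raised baseline alone reduces fold induction.

If the parent is now weak too, the stimulus or assay was at fault. If only one clone is weak, replace it. If the empty vector is weak, check selection conditions and plasmid compatibility, and consider integrating the reporter. If only the expressing strains are weak, test a constitutive version of the same reporter and an inactive version of the protein. A drop with either suggests a general output effect or burden, so reduce expression with a weaker promoter or lower copy vector.

A loss that requires the active protein and spares the constitutive reporter is probably real pathway biology, particularly if the dose needed for a half-maximal response shifts. Confirm it with an independent readout, such as qPCR of a native target gene. If the protein is an enzyme that consumes the stimulus's target, a lower plateau alone can still be nonspecific. This varies between systems, so check whether stimuli acting through other targets are weakened too.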